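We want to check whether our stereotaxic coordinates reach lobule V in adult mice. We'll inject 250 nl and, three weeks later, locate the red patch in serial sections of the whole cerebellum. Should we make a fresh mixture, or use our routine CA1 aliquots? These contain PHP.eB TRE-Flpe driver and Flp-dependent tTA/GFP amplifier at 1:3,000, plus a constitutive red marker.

You needn't fear missing a misplaced injection, since you are sectioning the entire cerebellum.

Carrying a dose between cell types does risk leaving the less responsive one below threshold. Purkinje cells label sparsely near 1:30, with 30–300 times more driver than CA1, probably because their feedback starts less easily. Your aliquots will therefore turn few, if any, green. For tracing arbors, you would titrate driver around 1:30 and keep the amplifier concentrated, since switching is nonlinear in genome number.

However, that shortfall can only mislead you if the answer depends on the switch. Yours comes from the red marker, which is expressed without Flpe, so the patch will lie in the same place whatever the green channel shows. Use the routine aliquots unchanged, inject your 250 nl, and compare the centre of the red patch with the atlas.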